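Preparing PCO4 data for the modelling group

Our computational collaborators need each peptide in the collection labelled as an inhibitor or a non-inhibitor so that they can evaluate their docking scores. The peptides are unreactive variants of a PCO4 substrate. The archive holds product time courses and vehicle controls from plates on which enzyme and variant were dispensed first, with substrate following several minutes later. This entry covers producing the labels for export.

1. Mark the archived runs as preincubated and withhold them from labelling. Prior contact with an unreactive mimic can multiply PCO4's rate several times over, so real inhibitors could be exported as negatives. Normalising to vehicle leaves this error intact, because that enzyme had no such contact.
2. Reassay by adding enzyme to a mixture of variant and substrate. This removes the period in which the enzyme sees the mimic alone.
3. Run preincubated wells alongside, with vehicle and unrelated-peptide controls for each order, so that order effects can be told from day-to-day variation.
4. Compute R = variant rate / matching vehicle rate over each curve's linear portion, since faster reactions bend sooner.
5. Assign the inhibitor label where simultaneous addition puts R below one beyond control scatter and a concentration series in that order agrees. This guards against chance hits.
6. Describe values near one as showing no detected inhibition. Residual enhancement can hide binding, so the modellers should not treat these peptides as proven non-binders.
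7. Export preincubation ratios in their own column, because averaging the orders would blend opposing effects.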